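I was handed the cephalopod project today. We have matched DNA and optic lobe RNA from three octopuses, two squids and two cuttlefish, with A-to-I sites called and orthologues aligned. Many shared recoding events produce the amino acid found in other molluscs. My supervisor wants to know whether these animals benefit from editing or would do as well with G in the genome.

My first impulse is to write off the restorative sites. But their history only tells me that G was once acceptable, which adaptive editing needs too. They stay in.

What would follow if editability were worthless? Sites preferring G should acquire it at least at the neutral rate.

I'll take one descendant at a time, hiding it from editing calls and conservation filters, since becoming G erases editing. I need recoding and synonymous ancestral counts above 10% editing, N and S, and below 5%, Nw and Sw. Assuming weak sites favour A, and strong unwanted editing is removed no less efficiently, NA = S × Nw/Sw caps the A-preferring class.

My floor is then NA × RN + (N − NA) × RS, using that path's background nonsynonymous and synonymous A-to-G rates. I'll simulate rate and count uncertainty and see how often totals fall at or below my observed substitutions. A deficit would support adaptation collectively.

Published coleoid results conflict without explanation, so I'll change the species set, then separately the rule for calling editing ancestral.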